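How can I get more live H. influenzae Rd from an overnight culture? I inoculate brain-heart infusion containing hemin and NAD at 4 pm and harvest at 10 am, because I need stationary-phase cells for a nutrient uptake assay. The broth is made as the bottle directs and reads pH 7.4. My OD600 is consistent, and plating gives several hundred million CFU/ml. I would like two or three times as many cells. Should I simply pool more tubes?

Try starting the broth at pH 9.0 first. H. influenzae grows well from there, and at 18 hours you can expect roughly four times the viable count you would get from 7.5. The cells acidify the medium, and the extra base probably neutralizes that waste. Pooling does nothing for survival, and a cautious rise of a few tenths is likely to miss much of the gain.

1. Dissolve 3.7 g of broth powder in 90 ml of water. Autoclave for 15 minutes at 121 °C and let it cool, so that the sugars are never heated in alkali.
2. Bring it to pH 9.0 with 1 M NaOH, top up to 100 ml, and pass it through a 0.22 µm filter. Make comparison batches at 7.5 and 8.5.
3. Immediately before use, add hemin to 10 µg/ml and NAD to 2 µg/ml, as NAD breaks down in alkaline broth. Check the pH of an aliquot.
4. Put equal inocula into 5 ml portions in vented tubes. Incubate at 37 °C with 5% CO₂, shaking at 200 rpm.
5. At 10 am, record the pH and plate dilutions. CFU/ml equals colonies × dilution factor ÷ ml plated. Don't rank by OD600, which also registers dead cells.
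6. Do this on three separate days and stay with the pH that gives the highest count.

The comparison matters because the evidence is limited to one strain background and harvest time, and 9.0 is not a proven optimum. Recheck if you change strain, medium or timing, or move to room air, since CO₂ acidifies broth. Also confirm that growth pH doesn't alter your uptake readings.

Don't do this in ornithine-supplemented broth. Strains with ornithine decarboxylase raise the pH themselves and can die off almost completely overnight.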